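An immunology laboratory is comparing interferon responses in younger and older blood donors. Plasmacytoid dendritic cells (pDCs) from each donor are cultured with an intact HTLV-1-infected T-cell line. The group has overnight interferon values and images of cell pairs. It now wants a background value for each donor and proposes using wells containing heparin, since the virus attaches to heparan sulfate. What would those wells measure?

First compare each donor with and without heparin, allowing for an increase, before calling anything background. The reason follows from how the signal arises.

Interferon output depends roughly on how many pDCs meet virus, how much stimulus each receives, and how responsive they are. A competitor lowers the stimulus if it reaches the virions' attachment sites. On infected cells, however, virions sit in a surface matrix that probably shields them. Heparin's long, charged chains may also link that matrix to pDCs. Little blocking plus extra adhesion predicts more interferon, so subtracting these wells would remove real signal.

Each contribution therefore needs its own measurement.

1. Establish contact dependence with infected-cell supernatant and a 0.4 µm transwell.
2. Test responsiveness with a soluble TLR7 agonist, with and without heparin.
3. Mix about 20,000 cells of each type, titrate heparin from zero through 50 U/mL, and measure interferon at 20–24 hours. Compare within donor and infected line.
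4. Run parallel low-adherence wells with fluorescent infected cells. At 4–5 hours, harvest gently, fix, stain CD123, and acquire about 8,000 imaging cytometry events, verifying pairs visually.
5. At a constant input ratio, calculate conjugates / (conjugates + single pDCs + single infected cells).
6. Stimulate pDCs with viral matrix isolated without heparin, which might loosen it during extraction. An increase when heparin is added afterward means cell pairing cannot explain everything.
7. Measure transmission to reporter T cells separately, since it can stay level while sensing rises.
8. Use the envelope's receptor-binding domain as the inhibition control.

More conjugates and more interferon, with an unchanged agonist response, support adhesion. The evidence is limited and bridging is inferred, so let the titration establish the size of the effect.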